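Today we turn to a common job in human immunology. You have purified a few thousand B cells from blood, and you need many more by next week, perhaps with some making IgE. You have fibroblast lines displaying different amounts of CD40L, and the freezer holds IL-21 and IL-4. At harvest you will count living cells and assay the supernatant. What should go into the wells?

Each signal sounds helpful, so you might supply them all at full strength. Yet with IL-21 present, as little as 1 ng/mL IL-4 can reduce survival and expansion, and high CD40L deepens the damage. Take IL-4 away, and expression level makes little difference to viability. Perhaps the drive to divide conflicts with the DNA breaks of switching, although that idea is untested.

Let your goal decide. For numbers, leave IL-4 out and use roughly 10 ng/mL IL-21. For IgE, add IL-4 at seeding only, working up from 0.1 ng/mL, and use weak expressers generously, about 4,000 per 1,000 B cells. Many weak feeders do not behave like a few strong ones. Expect a healthier first week, although strong feeders may equal or overtake them in secreted IgE during the second.

These rules come from a narrow range of feeders, so test yours. Cross expression, density and the presence of IL-4 across several donors, and count live cells. Changing one factor at a time would miss that the best feeder depends on the cytokines.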